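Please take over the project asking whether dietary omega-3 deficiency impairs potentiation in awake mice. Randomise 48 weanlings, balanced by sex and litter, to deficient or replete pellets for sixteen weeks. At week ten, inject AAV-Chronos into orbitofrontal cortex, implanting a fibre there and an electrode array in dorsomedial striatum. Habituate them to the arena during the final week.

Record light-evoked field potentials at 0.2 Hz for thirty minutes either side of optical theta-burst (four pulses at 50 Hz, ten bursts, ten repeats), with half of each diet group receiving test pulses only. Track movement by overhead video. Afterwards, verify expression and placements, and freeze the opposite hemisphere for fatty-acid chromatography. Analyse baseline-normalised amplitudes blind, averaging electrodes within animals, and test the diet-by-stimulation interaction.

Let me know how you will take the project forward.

An electrode in striatum reports any voltage that follows the light pulse. We want orbitofrontal synaptic current, but we could also collect a light artefact, the incoming axonal volley and cortical activity conducted through the tissue. Placing the fibre in cortex makes a direct light artefact less worrying. The other sources matter more, because striatal neurons lack the aligned dendrites that generate large fields, and we are synchronously driving cortex only a few millimetres away.

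Some concerns are already covered. Chronos is fast enough for 50 Hz, and six weeks should allow good expression. Drift or depression from testing at 0.2 Hz will appear in the animals given test pulses only. Movement can alter striatal responses, but habituation and video let us assess that, while chromatography will show whether the diet changed brain lipids.

Now suppose this theta-burst pattern produces no synaptic potentiation even in replete mice. That is plausible, because corticostriatal strengthening depends on postsynaptic depolarisation and suitably timed dopamine, and cortical bursts alone guarantee neither. Both diets could give flat or depressed responses, and an absent interaction would tell us nothing about impaired potentiation. Alternatively, the bursts could make cortex more excitable, so that each pulse recruits more axons and the field grows without stronger synapses. The unstimulated groups cannot resolve either problem, and nothing supplied shows that this preparation potentiates.

I would take the project forward with one addition, a small pilot in replete mice before committing the 48 weanlings. Using the same preparation, we would look for an increase lasting thirty minutes relative to test pulses alone, without matching growth in the early volley, and finish with local glutamate receptor blockade to identify the synaptic component. If that component potentiates, we run the study as written. Otherwise, we revise induction before starting the diets. I cannot say that the protocol will fail, but I am fairly sure the risk justifies a delay of roughly two months.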